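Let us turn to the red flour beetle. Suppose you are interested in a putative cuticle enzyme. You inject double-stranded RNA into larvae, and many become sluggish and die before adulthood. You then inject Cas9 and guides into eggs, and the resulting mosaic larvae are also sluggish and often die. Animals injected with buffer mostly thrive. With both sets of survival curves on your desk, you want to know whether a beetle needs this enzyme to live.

Most of you will say yes, since the two techniques have different off-targets. But consider how many things can kill a larva. When the outcome is that unspecific, two unrelated side effects can easily resemble each other. Agreement on a distinctive defect would probably mean more. We do not know how often such matches mislead, so you have to check your own gene.

Breed from the injected survivors and recover two independent germline alleles. Sequence them to confirm that they remove essential coding sequence and shift the frame. Cross the carriers, rear their offspring at the original temperature, and genotype them. You expect a quarter to carry both alleles. If that class sickens and dies, you have evidence of a requirement, which rescue would strengthen.

Now suppose that class thrives. You may be tempted to invoke genetic compensation, and that idea makes a prediction: the mutants should resist the treatment. So inject each reagent into nulls and wild types, with controls for both. If it still kills beetles that have no functional target, that reagent is producing an artifact.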